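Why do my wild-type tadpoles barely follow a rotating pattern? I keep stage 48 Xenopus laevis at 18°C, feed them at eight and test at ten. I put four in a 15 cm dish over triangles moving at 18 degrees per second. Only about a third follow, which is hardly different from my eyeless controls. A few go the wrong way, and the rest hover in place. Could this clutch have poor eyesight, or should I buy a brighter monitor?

Calling this clutch visually impaired would treat every hovering tadpole as one that cannot see. Among your animals that actually swim, most go the right way. Your overall score is that proportion multiplied by the proportion you can score, and the likely reason so few are scorable is the meal two hours earlier. Tadpoles with full guts often stop moving around. Leaving them out would just cost you most of your sample.

Keep the monitor and change the schedule. End the last feed at ten the day before, transfer both groups to clean medium so there is nothing left to filter, and skip every meal, including the eight o'clock one. Run the test without food, score at 15 minutes, reverse the pattern, score 15 minutes later, and average. Then feed them at once. Advice to feed before and during a session applies to avoidance training and does not carry over here.

A day's fast is a rule of thumb with no measured optimum, so try a few dishes and check that most animals swim and look healthy. If active wild types still circle randomly, then investigate the display and their eyes.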